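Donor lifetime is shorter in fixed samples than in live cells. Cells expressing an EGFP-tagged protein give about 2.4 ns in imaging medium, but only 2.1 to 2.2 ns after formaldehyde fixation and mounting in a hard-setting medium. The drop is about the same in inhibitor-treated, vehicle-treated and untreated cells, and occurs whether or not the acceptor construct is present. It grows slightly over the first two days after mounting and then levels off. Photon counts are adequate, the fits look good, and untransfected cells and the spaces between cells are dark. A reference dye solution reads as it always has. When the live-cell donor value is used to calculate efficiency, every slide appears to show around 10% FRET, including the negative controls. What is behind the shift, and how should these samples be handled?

The shift is almost certainly caused by the mountant's refractive index. EGFP's radiative decay rate rises roughly with the square of the surrounding index, so moving from cytoplasm (about 1.36) to cured mountant (about 1.46) shortens the lifetime by around 10%. The index climbs during curing, which explains the two-day drift. Fixation itself may contribute a little.

To separate the two, measure donor-only cells live, after fixation in PBS, and after mounting. The step at which the lifetime falls identifies the cause.

The existing slides should be usable. Recalculate efficiency as 1 minus the ratio of the sample lifetime to that of donor-only cells fixed, mounted and cured alongside it. The negative controls should return to about zero. Remeasure any slides read during curing without a matched reference.

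In future, include donor-only, non-interacting and positive controls in every batch, use one mountant lot, and cure for at least 48 hours in the dark. The positive control matters because fixation and mounting can also affect the acceptor, so efficiencies may still differ from live values.

If you need closer agreement with live cells, fix in 4% methanol-free formaldehyde for 10 to 15 minutes, quench with 100 mM glycine, and image in PBS in glass-bottomed dishes. Store these at 4 °C and read them within a few days.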